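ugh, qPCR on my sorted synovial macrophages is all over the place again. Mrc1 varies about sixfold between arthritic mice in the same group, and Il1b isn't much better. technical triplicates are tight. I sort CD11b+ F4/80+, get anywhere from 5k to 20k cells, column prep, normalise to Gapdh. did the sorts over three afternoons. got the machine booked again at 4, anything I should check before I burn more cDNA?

Check your raw Gapdh Cts before running anything. Tight triplicates clear the pipetting, so the spread is upstream, and my first suspect is uneven RNA from small sorts, compounded by Gapdh shifting in activated macrophages.

Plot Gapdh Ct against cell number, and each target's delta Ct against sort day. Your input range explains about two cycles. Much more suggests poor recovery or degradation, and clustering by afternoon suggests handling. Targets beyond about 32 cycles are shaky.

Then open the sort files. CD11b+ F4/80+ includes resident macrophages, recruited monocytes and eosinophils, and their mix varies with arthritis severity. If Mrc1 falls as Il1b and joint score rise, the spread is probably real.

At 4, I'd run only two more references, such as Hprt and Rplp0, in duplicate with all samples on one plate, and normalise to their geometric mean. If the spread collapses, it was Gapdh. If you haven't got the primers, give up the slot and save the cDNA.

Next time, sort a fixed number of live CD64+ Ly6G-negative, Siglec-F-negative cells straight into lysis buffer, split by Ly6C if yields allow. Use a micro column with DNase, balance groups across days, and keep digestion times identical, since digestion itself induces Il1b. If it's still noisy, CD206 staining by flow will show whether the cell mix explains it.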